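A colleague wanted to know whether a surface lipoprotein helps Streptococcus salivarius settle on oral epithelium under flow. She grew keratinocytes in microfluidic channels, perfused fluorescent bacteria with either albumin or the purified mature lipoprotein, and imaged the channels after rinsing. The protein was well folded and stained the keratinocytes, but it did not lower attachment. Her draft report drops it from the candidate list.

The report should not reject this candidate yet, because nobody checked whether the protein also sticks to the streptococci. A complete adhesin can reattach to bacteria and tether them to the epithelium, sometimes raising adhesion tenfold or more. Her images would then show tethering minus blocking.

She should first stain intact bacteria and keratinocytes separately with the tagged protein, using flow cytometry and antibody-only controls. If both stain, she needs a shorter competitor. A predicted structure will help her isolate the ligand-binding domain, starting by removing the N-terminal region. Omitting only the signal peptide may leave bacterial binding intact. Above all, the fragment must still stain keratinocytes while leaving bacteria at background.

She can then perfuse parallel channels with bacteria plus fragment, complete protein or albumin, starting at 0.1–10 µg/ml and going higher if the fragment has not saturated the cells. Dividing bacteria per cell by the albumin value gives R. An R below one for the fragment and above one for the complete protein would support tethering and a role in attachment, to be confirmed genetically where possible.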